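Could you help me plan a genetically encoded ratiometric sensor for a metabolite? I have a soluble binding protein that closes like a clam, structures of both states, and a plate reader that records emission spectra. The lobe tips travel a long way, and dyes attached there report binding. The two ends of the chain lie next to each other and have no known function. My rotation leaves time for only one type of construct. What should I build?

Fuse the fluorescent proteins to the two ends, and put your effort into varying their orientation. Your dye result does not show that the tips can carry whole proteins and still fold and close. Meanwhile, neighbouring ends can give good FRET changes, probably because closure turns the fluorophores relative to each other.

1. Place the intact binder between exchangeable donor and acceptor cassettes, joined by short linkers.
2. Make every combination of native and circularly permuted variants, such as five by five. You cannot reliably guess the winners.
3. Scan emission at low and high metabolite. Retain reproducible, opposing changes in the two peaks, accepting either sign.
4. Try three, five and seven residues independently in each linker.
5. Verify reversibility by donor lifetime, with E = 1 − τ(sensor)/τ(donor alone).
6. Measure purified sensor against the metabolite, competitors and mixtures, then calibrate where it will be used.

This preference rests on few comparisons. Should your screen come up empty, move to exposed loops distant from the binding site.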